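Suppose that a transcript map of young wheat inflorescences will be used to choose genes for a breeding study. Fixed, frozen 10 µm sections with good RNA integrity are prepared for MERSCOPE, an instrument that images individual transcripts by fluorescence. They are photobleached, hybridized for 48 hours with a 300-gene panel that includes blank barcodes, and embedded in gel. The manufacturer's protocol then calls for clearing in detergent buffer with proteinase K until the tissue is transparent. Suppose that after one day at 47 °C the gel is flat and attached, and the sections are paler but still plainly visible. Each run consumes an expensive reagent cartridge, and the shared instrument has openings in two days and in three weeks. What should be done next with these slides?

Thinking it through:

Transparency is a sensible endpoint for animal tissue, where protein and lipid cause most of the light scattering and are removed by proteinase K and detergent. Wheat also has cell walls made of cellulose and other polysaccharides, which neither reagent digests. Those walls refract light differently from the surrounding gel, so a section can remain plainly visible after its cytoplasm has cleared. Waiting for it to vanish could mean waiting indefinitely.

Could the visible material still be undigested protein? Across only 10 µm, even an enzyme slowed considerably by gel and tissue should diffuse in well within a day, and sectioning has opened many of the cells. The paling also suggests that digestion has worked. Some residue is possible, but walls are much the likelier explanation.

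What matters to the instrument is whether individual fluorescent spots stand out from the background. Wall phenolics can fluoresce, but young inflorescences have little lignin, and these sections are thin and already photobleached. Visibility in room light tells us little about the remaining fluorescence. The blank barcodes will help us judge false calls, although only after we have spent a cartridge, so a quick look beforehand is worthwhile.

Holding out for the later opening has its own cost. Three more weeks of clearing would leave the walls in place while increasing the risk of RNA loss and gel lifting, especially at 47 °C. Lost signal could make weakly expressed genes seem absent and distort our choices for breeding. At present we have a flat, attached gel made from tissue with good RNA, and little to gain by delaying.

We should book the opening in two days and image these slides even if the sections remain visible, since they are very probably cleared enough. Until then, we should hold them in clearing solution at 37 °C. Before thawing a cartridge, we should check one under a fluorescence microscope in the imaging channels, photobleaching further only if the background is bright.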